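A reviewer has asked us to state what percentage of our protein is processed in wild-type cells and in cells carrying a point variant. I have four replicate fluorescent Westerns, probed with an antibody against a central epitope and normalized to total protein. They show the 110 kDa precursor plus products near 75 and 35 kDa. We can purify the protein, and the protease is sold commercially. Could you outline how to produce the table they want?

Compare a Coomassie gel with a Western of the very same fragment mixture. That shows whether your antibody counts the three forms equally. A shared epitope doesn't ensure this, and neither fluorescence nor total-protein normalization repairs unequal detection. The warning rests on qualitative evidence from a single protein, so there is no standard correction to borrow.

1. Make the mixture by treating purified protein with protease doses spaced tenfold apart, choosing those where each product builds up.

2. Stain and blot matching aliquots, ideally adding antibodies to either terminus. Watch for epitope-containing products that are obvious by stain but faint by antibody. Test the variant too, particularly if its substitution lies near the epitope.

3. Have the bands mapped by mass spectrometry against the precursor's peptide coverage, because migration can misrepresent mass. To verify a site, remove about six residues around it. Removing two may leave some cleavage.

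4. Dilute until both readouts are linear. For every form, divide Coomassie intensity by sequence-calculated mass to obtain n, then divide its blot intensity by n to obtain r. Treat r as an estimate, since composition affects staining.

5. Mix reference digest into lysate that has already been denatured. Under your usual blotting conditions, confirm the r values and determine the smallest detectable amount of each product. Without that limit, a blank position cannot be entered as zero.

6. Fill the table with 100 × (I/r)/Σ(I/r), where I is each cellular band's intensity, and label the values as shares of the three tracked forms. First confirm that the formula matches staining for an independent digest. Factors indistinguishable within error let you use uncorrected shares. A scarcely visible product calls for a different antibody or targeted mass spectrometry of gel slices.

If calibration proves impossible, give the reviewer each band's variant-to-wild-type ratio and explain why the blots cannot supply molecular percentages.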